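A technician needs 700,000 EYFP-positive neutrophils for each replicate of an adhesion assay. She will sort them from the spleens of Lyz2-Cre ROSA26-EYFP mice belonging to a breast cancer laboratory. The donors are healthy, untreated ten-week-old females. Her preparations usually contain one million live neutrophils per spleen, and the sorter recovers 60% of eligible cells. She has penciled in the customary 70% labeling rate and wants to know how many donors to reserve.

To reach the collection tube, a neutrophil must be alive in the suspension, show EYFP and be recovered by the sorter. Starting from N live cells, a fraction f is fluorescent, and a fraction r of those is collected. The yield per donor is therefore N × f × r.

The choice of f depends on where the cells reside. Within a mammary tumor, even homozygous Lyz2-Cre may mark only about a fifth of neutrophils and half of monocytes and macrophages, while alveolar macrophages remain almost all positive. Evidence for that drop is mixed, and anyone sorting from tumors should check it in a pilot. These donors are healthy and the tissue is spleen, so the customary 60–80% applies, and her 70% is appropriate.

Substitution gives 1,000,000 × 0.7 × 0.6 = 420,000 cells per donor. Dividing 700,000 by 420,000 gives about 1.7, which rounds up to two. Either end of the usual labeling range gives the same answer.

She should reserve two mice per replicate and confirm the positive fraction as usual when setting her gates.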